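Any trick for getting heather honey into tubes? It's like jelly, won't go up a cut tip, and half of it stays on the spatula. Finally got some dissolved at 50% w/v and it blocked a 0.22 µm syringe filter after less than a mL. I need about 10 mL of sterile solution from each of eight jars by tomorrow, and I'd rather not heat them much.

Stir it hard first. Heather honey is thixotropic, so it briefly flows. Its abundant protein, plus pollen and wax, is probably blocking the filter.

1. Scoop about 8 g into a tared 50 mL tube, or squeeze it from a bag with a corner snipped off. Adjust the volume to whatever weight lands.
2. Dissolve in room temperature water on a roller, making 8 g up to 16 mL to cover losses.
3. Spin at 4,000 g for 20 minutes, or faster if your tubes allow.
4. Pass the liquid beneath any scum through a glass fibre prefilter, then sterile 0.22 µm PES.

Try one jar first. If it still blocks, use a vacuum unit or drop to 25% if your assay allows. For activity testing, filter just before use or freeze aliquots immediately, since diluted honey generates peroxide.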